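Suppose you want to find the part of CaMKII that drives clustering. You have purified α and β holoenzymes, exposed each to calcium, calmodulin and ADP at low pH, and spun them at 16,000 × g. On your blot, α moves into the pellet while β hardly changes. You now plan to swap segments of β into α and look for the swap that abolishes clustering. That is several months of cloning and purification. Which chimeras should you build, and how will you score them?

A pellet contains only the particles that sediment fast enough to reach the bottom during the run. At 16,000 × g, α clusters do, but β clusters largely do not, probably because they are smaller or more loosely packed. So your blot has not established that β fails to cluster. You could spend those months finding a segment that changes how clusters sediment and then wrongly call it essential for assembly.

Before you clone anything, measure the parents again. Remove old aggregates by spinning each stock at 100,000 × g for 45 minutes at 4 °C. Take 0.5 µM of the cleared kinase in low-salt buffer at pH 6.4, with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2, and give it five minutes at room temperature. Make your controls at pH 7.4 with EGTA, leaving out calcium, calmodulin and ADP.

Now comes the step that matters most. Spin equal volumes at 100,000 × g for 30 minutes at 4 °C, and put a parallel set through 16,000 × g, where α is your positive control. For each tube, divide the kinase in the pellet by the total in pellet and supernatant. Write down the induced fraction, the control fraction and their ratio.

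Won't some free holoenzyme come down too? Yes, and your control tells you how much. You can measure a background, but you cannot calculate your way back to clusters you never collected. If most of the control pellets, recheck your stock and try less time.

Expect β to rise above its control, though less than α does. The linker is a sensible first swap, since β's longer linker may explain the difference, although that remains a hypothesis. Score every chimera at both forces. An increase at both means large clusters, while an increase only in the harder spin suggests smaller or less dense ones.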